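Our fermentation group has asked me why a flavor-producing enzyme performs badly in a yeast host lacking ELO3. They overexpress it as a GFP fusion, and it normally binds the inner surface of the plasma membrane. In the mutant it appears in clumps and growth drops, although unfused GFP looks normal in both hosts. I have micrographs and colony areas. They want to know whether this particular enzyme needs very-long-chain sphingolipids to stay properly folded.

The essential step is to send an inert protein to the same membrane in both hosts. I will use GFP with the last nine residues of Ras2 at its C-terminal end, plus a Ste18 version if time permits, expressed from the enzyme's vector and promoter. In the parent strain it should mark the cell edge, cost no growth and roughly match the enzyme's abundance.

Losing ELO3 alters sphingolipid synthesis enough to displace even this harmless protein into puncta, and can make it slightly toxic. Unfused GFP never travels to the membrane, so its normal appearance cannot implicate the enzyme's folding.

I will image after about six hours of expression and measure colonies after about three days. For each construct, I will divide mutant colony area by parental colony area, keeping that comparison apart from the puncta counts.

If anchored GFP matches the enzyme, I will tell the group that this host handles membrane-targeted proteins poorly. Any additional effect on the enzyme deserves follow-up, although it would not by itself demonstrate misfolding.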